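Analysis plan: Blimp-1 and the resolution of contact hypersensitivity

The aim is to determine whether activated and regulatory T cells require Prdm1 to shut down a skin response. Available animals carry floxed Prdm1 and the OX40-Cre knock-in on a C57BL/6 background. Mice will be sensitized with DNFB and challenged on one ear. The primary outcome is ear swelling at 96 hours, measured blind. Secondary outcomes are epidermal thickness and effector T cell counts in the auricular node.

Primary comparison. Inference about T cells will rest on irradiated, Cre-negative CD45.1 recipients of Cre-positive marrow, comparing Prdm1 flox/flox donors with Prdm1 wild-type donors. Challenge will follow eight to twelve weeks of reconstitution and confirmation of chimerism. Rag-deficient recipients will be substituted if residual host T cells could obscure the effect.

Rationale. The driver also causes widespread recombination in uninflamed epidermis and follicles. Differences between intact littermates will therefore be reported as combined keratinocyte and T cell effects.

Secondary comparison. Mutant and control hosts receiving wild-type marrow will estimate the epidermal contribution. A donor effect will be attributed specifically to T cells only if transfer of purified T cells, in numbers large enough to limit lymphopenia-driven activation, reproduces it.

Validation. Because evidence across floxed alleles is sparse, we will examine Rosa26 reporter expression in healthy ear sections and measure Prdm1 deletion in sorted keratinocytes and T cells.

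Exclusions. Cre will be inherited maternally as a single copy. A deleted band in biopsy DNA will not justify exclusion. Inherited deletion will be assessed in sorted B cells and Cre-negative littermates.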